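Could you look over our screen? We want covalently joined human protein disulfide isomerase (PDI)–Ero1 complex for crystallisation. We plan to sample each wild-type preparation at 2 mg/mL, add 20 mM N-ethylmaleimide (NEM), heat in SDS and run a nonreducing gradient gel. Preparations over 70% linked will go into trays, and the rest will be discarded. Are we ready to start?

Your test keeps the thing you want in the company of something that can destroy it. Unless that agent is really disabled, you measure only what survives processing. Nasal swabs have this trouble: enzymes collected with viral RNA can degrade it in transit, and collecting into a protease probably protects it by removing them.

For you, the vulnerable item is the disulfide between the partners, and the agent is PDI's neighbouring resolving cysteine. NEM ought to disable it, but it appears to be tucked away until the protein unfolds, when it cleaves the link despite the NEM around it. Readings can be several times too low, so you could throw away every good preparation. Extra NEM or time won't rescue them.

Drop the 70% cutoff, because this gel supplies only a lower limit. Keep preparations whose partners are about 1:1 on a reducing gel after affinity purification and size exclusion. Then test a PDI Cys400-to-alanine complex beside them. Expect it to be mostly linked, and check that its band matches the wild-type position. That would support bond loss in your assay without establishing exact wild-type occupancy, so record both gel values and the ratio when choosing material.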